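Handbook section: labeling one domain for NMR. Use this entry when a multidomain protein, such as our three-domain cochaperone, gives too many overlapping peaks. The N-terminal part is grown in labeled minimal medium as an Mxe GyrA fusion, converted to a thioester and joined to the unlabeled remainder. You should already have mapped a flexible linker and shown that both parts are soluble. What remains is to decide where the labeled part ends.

A quick choice from the cleavage tables overestimates usable yield, because the favored Lys, Arg and Gln often lose approaching half the fusion to hydrolysis in cells at 25–37 °C.

1. End at a native Gly, or introduce one if tolerated. Although poorly ranked, it usually keeps about nine tenths intact.
2. Clone a backup junction, because this advice has a narrow basis and other labs report mixed outcomes.
3. Check unlabeled cultures after six hours at 25 °C, using a thiol-free gel to avoid further cleavage. Loss is intein / (intein + fusion), with each intensity divided by mass. If it is high, move the site or try 18 °C, comparing intact fusion per liter.
4. Bind to chitin without thiols, then use 200 mM MESNA in strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature. These conditions let Gly release well. Confirm the 124 Da gain.
5. Verify the partner's free cysteine and trial-ligate near 1 mM before buying isotope, since dilute reactions are slow.
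6. Test activity, because the junction is usually mutated.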